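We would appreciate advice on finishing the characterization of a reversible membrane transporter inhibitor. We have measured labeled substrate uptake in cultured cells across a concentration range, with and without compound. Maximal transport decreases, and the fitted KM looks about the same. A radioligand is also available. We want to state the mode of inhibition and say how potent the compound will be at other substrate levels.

Your priority is to measure IC50 at both low and high substrate. KM is imprecise when uptake is inhibited, so an uncompetitive component can go unnoticed. If the transporter's return step is slowest, substrate makes it accumulate facing inward, and an inhibitor preferring that state may become roughly threefold stronger.

1. Generate full inhibition curves in parallel at one twentieth of KM, at KM and at five times KM. Keep transport linear with time, and preincubate as you did for saturation.

2. Estimate R = IC50(low)/IC50(high) and its confidence interval. At these concentrations, competitive behavior predicts about 0.2, pure noncompetitive behavior 1, and uncompetitive behavior about 20. Values in between point to mixed binding.

3. To predict potency elsewhere, fit 1/IC50 = (1 − θ)/Kic + θ/Kiu, taking θ = [S]/(KM + [S]). Kic applies to resting transporter and Kiu to saturated transporter. Both are apparent constants, and extracting conformational affinities takes a model of the cycle.

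4. Revisit your saturation fits. When a fraction f of Vmax remains, KM should be f + (1 − f)Kiu/Kic times control. Intervals containing both this prediction and no change cannot discriminate between mechanisms. If the prediction is excluded, look into equilibration and protocol differences.

5. For independent evidence, displace the radioligand in sodium buffer and in potassium buffer. At the serotonin transporter, potassium favors the inward state. Expect it to weaken outward-preferring compounds and strengthen uncompetitive ones, perhaps tenfold, while mixed inhibitors may barely move.

6. Graph 1/(bound radioligand) against inhibitor concentration at several substrate levels. Parallel lines mean that substrate and inhibitor exclude each other, which is possible even when transport inhibition is uncompetitive.

Until then, report "apparently noncompetitive" and mention that high substrate may reduce IC50 severalfold. The shift sizes rest on a few compounds at one transporter, plus modeling, so rely on your own measurements. A different rate-limiting step, altered ion gradients or irreversible binding could invalidate the reasoning.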